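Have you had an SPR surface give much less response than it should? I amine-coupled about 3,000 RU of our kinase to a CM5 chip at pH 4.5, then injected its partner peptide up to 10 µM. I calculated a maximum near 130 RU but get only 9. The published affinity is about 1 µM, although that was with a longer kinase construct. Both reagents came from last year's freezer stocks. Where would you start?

I'd start by suspecting that coupling inactivated the kinase. Many kinases tolerate pH 4.5 poorly, and amine coupling can block lysines near the binding site.

Look at the concentration series first. If it levels off near 9 RU with a KD around 1 µM, only about 7% of the surface is active. If it is still rising linearly at 10 µM, binding is weaker than published, perhaps because your shorter construct lacks part of the site, or the peptide is more dilute than you think.

For an inactive surface, capture the kinase through a tag or biotin at neutral pH, aiming for 1,500 to 3,000 RU, and run at 10 to 15°C. If you must amine-couple, use the highest pH that still preconcentrates, with a protective ligand present. For weak binding, dissolve fresh peptide, verify its concentration and titrate toward 100 µM with reference subtraction and matched DMSO. Check whether the published work needed phosphorylation, nucleotide or magnesium, too.

If gentle capture doesn't help, test the old kinase stock with an activity assay or thermal melt before using another chip. Healthy kinase that won't bind fresh peptide in solution, by ITC or fluorescence polarization, is your cue to make the longer construct.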